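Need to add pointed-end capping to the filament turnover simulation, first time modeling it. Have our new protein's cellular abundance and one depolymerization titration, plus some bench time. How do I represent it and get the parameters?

Give growth and shrinkage separate parameters, since some cappers block addition at far lower concentrations than they need to slow loss. Multiply each pointed-end rate by 1 − A·C/(K + C), with its own midpoint K and maximal inhibition A, where C is free capper.

Your titration's initial rates give the loss parameters. For addition, I'd spend the first bench day titrating elongation from gelsolin-capped seeds with 2 µM actin, from low nanomolar to micromolar capper. Convert abundance to cytoplasmic concentration (1 µM is about 600,000 molecules per picoliter), and subtract bound capper as the simulation runs.

If the midpoints agree, use that value as Kd for two states, free and capped, allowing leaky capping if the plateau stays above background. Ends cap at kon times C and uncap at koff. Start with an assumed kon of 1 per µM per second, set koff to Kd times kon, and scale both together a hundredfold each way. If turnover barely changes, the equilibrium formula is enough. Otherwise, measure cap lifetimes by TIRF.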